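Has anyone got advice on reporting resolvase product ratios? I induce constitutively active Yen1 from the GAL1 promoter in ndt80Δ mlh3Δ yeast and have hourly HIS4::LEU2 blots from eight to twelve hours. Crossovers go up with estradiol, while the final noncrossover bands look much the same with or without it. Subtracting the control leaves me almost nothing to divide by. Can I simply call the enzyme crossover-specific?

You cannot yet, because an unbiased enzyme can give that pattern. Look at whether noncrossovers rise over time in your control. Cells lacking Ndt80 keep initiating recombination, and Yen1 probably cuts early intermediates that would have become noncrossovers unaided. The noncrossovers it makes then replace those it prevents, leaving similar bands. This explanation is inferred, but you can test your conclusion by ending breakage before induction.

Rebuild the strain with REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1. Avoid lowering the background by removing Sgs1, which you need for normal junction formation. At around seven hours, with 80–85% of cells fully synapsed, add 1 µg/mL rapamycin to deplete nuclear Rec104. Give existing breaks roughly an hour to clear, take a sample, and add 4 µM β-estradiol.

Keep a rapamycin-only flask, in which junctions and both products should plateau. If they do not, verify depletion and wait longer. For the flask with both drugs, report the crossover increase from induction to twelve hours divided by the noncrossover increase. Expect roughly one for active Yen1, and do not interpret small departures at a single hotspot.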